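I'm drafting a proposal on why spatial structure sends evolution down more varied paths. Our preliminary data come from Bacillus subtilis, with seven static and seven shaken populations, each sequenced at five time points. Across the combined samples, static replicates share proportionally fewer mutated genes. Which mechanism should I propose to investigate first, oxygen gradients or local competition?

First confirm that there is a lasting difference to explain. Static cultures may simply yield more mutations detected only once, which depress overlap when unique to a replicate. Frequency cutoffs and chance-overlap subtraction won't rule that out.

Count each mutation's time points within its population, then assemble gene sets with and without the single detections. Calculate J = |A∩B| / |A∪B| both ways, compare treatment means by permuting populations, and show both results. If static cultures lose more genes and the gap nearly closes, reconsider your premise, allowing that sparse sampling can miss real adaptation. If it survives, pursue mechanisms.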